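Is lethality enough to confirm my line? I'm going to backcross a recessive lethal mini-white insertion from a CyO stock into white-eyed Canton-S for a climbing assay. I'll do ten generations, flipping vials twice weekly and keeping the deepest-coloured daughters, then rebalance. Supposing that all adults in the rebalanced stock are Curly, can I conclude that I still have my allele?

Best answer: No. Both of your tests, colour and death, can be satisfied by lesions at other sites. When a stock contains two such lesions and breeding separates them, either descendant can pass, so agreement between the tests doesn't establish identity.

An all-Curly stock tells you only that the chromosome carries something lethal. Your preference for deep colour could have kept a second insertion, whose climbing phenotype you'd then assign to your gene. I don't know how common this is, but jeb[k05644] can split into orange and red lines, both homozygous lethal, and only the orange has the allele.

Set up a line from every shade as soon as differences appear among flies of matching age and sex. Genotype the mothers after laying, using one transposon primer and one flanking primer. Positives may still carry both insertions, so keep crossing until only one pigmented shade appears, and repeat the PCR.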